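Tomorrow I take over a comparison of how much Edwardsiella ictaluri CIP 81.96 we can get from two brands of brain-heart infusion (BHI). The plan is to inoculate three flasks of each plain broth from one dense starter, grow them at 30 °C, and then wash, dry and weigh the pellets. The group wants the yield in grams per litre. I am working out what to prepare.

I remember that this strain forms patches on plain BHI agar, so colony counts need plates with bovine liver catalase at 100 U/mL. My yield comes from a balance, however. No step requires separate colonies, and plain BHI broth grows the strain well, so the plating trouble has no bearing here.

I will harvest equal volumes, wash the pellets alike, dry them to constant weight in preweighed tubes, and divide each net mass by the litres harvested. Both broths get made up plain, as planned.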